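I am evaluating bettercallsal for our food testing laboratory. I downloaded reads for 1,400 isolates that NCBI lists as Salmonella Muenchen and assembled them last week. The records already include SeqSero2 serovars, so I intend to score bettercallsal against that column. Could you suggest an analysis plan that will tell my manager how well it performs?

That column came from someone else's SeqSero2 run, whose version, settings and input may differ from yours. Your own run could change around one call in twenty, mostly toward one serovar, and those isolates could account for most of bettercallsal's apparent mistakes. Evidence across serovars is thin, so measure your own rate.

1. Run SeqSero2 and SISTR on every assembly, and bettercallsal on the reads. Keep all calls separate, including SISTR's antigen, core genome MLST (cgMLST) and overall results.
2. For each pair of sources, divide matches by isolates compared. Group conflicts by alternative serovar and antigen.
3. Set aside likely mixtures, which show multiple bettercallsal serovars and SISTR warnings.
4. Build trees of the disputed loci (fliC, fljB or rfb), including undisputed isolates and confirmed references for each alternative.
5. Cluster cgMLST allele profiles and, separately, gene content.
6. Relabel groups when local calls, trees and clusters all contradict NCBI. SISTR's cgMLST label may still say Muenchen, because it merely names the nearest reference.

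If only genome similarity supports renaming, mark the group unresolved and score with and without it. Report concordance, since bettercallsal's reference names also come from NCBI.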